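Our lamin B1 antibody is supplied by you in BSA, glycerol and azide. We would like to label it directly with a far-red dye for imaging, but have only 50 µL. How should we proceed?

With only 50 µL, I'd use a far-red Fab or nanobody labelling reagent matched to the antibody's host species and isotype. These tolerate BSA and azide, so you avoid purification losses. Typically, you mix 1 µg of antibody with the reagent for 5 to 20 minutes, add the blocker if supplied, and stain promptly. The label is noncovalent, so postfix briefly when multiplexing.

If you need a covalent conjugate, there are three good routes:

- A ready-made conjugate or carrier-free version is the most dependable, if available for your clone.
- A BSA-compatible labelling kit can work, provided your antibody, BSA and glycerol concentrations fall within its limits.
- Protein A or G purification removes the additives, but is only worthwhile with roughly 50 µg or more. Exchange into 0.1 M bicarbonate, pH 8.3, at 1 mg/mL or above, react with a tenfold molar excess of Alexa Fluor 647 NHS ester for an hour in the dark, then desalt.

Check your lot's concentration first, as the vial may hold only a few micrograms. Avoid adding NHS dye directly, because it will mostly label BSA, which desalting won't remove.

Keep 10 µL unlabelled for comparison with ordinary secondary staining. Expect the same nuclear rim, though dimmer, and try your usual concentration alongside two and four times as much.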